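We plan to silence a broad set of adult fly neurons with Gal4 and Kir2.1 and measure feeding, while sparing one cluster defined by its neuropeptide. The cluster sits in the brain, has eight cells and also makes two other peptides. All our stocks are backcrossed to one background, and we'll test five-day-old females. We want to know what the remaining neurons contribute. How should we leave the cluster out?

Genetic background is the usual worry with feeding, but your backcrossing covers that. I would think harder about the subtraction, since you'll be counting something inhibited as though it were absent. Partial disabling often leaves enough activity to matter. An enzyme missing one of the three anchors for its iron-sulfur cluster can still work well after the cluster is chemically rebuilt, probably because excess ingredients fill the weakened site. A real anchor then looks dispensable.

Your natural tool is the Gal4 inhibitor Gal80. If the cluster makes too little, it will still produce some Kir2.1, and you could credit the other neurons with a feeding change that the cluster caused.

So don't choose the Gal80 line by the defining peptide alone, because one made from a co-expressed gene may suppress better. In the CCAP neurons of abdominal neuromeres 1–4, CCAP-Gal80 leaves MIP-Gal4 partly active, whereas the bursicon lines Burs-Gal80 and Pburs-Gal80 suppress it. For your driver this is only a suspicion. Gather the available lines for all three peptides, combine each with your driver and UAS-mCD8-GFP, and stain five-day-old females. Choose one that leaves all eight cells peptide-positive and GFP-negative while your intended targets keep their GFP.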